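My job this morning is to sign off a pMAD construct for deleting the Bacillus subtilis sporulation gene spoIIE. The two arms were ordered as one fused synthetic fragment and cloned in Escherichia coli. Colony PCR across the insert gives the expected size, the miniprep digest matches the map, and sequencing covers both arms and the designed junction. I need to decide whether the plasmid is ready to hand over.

The arms were synthesized already fused, and this plasmid has only been in E. coli, so the sequence to be deleted was never present. A correct junction becomes insufficient after integration and excision in Bacillus, when a clone can acquire the target gene at another locus. That stage calls for PCR inside the deleted sequence. Here there was no gene to displace, and the digest and sequencing answer the question. I will approve the plasmid as usual and hand it over today.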